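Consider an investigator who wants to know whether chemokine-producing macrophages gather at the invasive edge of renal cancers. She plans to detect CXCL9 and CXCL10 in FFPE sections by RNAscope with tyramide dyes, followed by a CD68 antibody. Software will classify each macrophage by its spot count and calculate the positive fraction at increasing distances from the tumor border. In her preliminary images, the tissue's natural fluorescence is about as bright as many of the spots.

A spatial map is only as reliable as the cell classifications beneath it, and here these depend on when the background is bleached. Alkaline peroxide applied before hybridization reduces staining, probably through RNA degradation. Macrophages with few transcripts then fall below the threshold, and a region of modest expression can appear silent. Bleaching the finished slide threatens the fluorophores instead.

The correct interval lies after hybridization and all three AMP steps, but before any HRP reagent. The completed amplification trees tolerate the treatment sufficiently for counting. Sections are rinsed in PBS and illuminated on a white lightbox for 30 minutes, lying in a clear dish of fresh 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS. Thorough washing in sterile deionized water and wash buffer precedes channel development, and CD68 staining follows.

Because the evidence for this order is limited, adjacent treated and untreated sections should be compared using PPIB and dapB under identical imaging conditions. Any fall in PPIB counts calls for a briefer treatment before classification thresholds are fixed.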